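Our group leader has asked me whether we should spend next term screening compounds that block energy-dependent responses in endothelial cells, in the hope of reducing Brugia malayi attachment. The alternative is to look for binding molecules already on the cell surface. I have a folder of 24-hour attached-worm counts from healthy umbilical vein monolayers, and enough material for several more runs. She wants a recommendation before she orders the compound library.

These counts come from worms meeting an existing surface, plus whatever the cells actively contribute overnight. The library is only worth buying if that second contribution matters, so I need to remove it while sparing the surface.

Fixing the cells would not do that. Aldehydes can push binding up at least tenfold, and I might conclude that living cells actively repel worms. Yet unfixed cells stopped with azide tend to bind about as many as live ones. The evidence is slim and other groups' experience is mixed, so I should check both here before we spend anything.

First I will titrate sodium azide, probably into the millimolar range, to the lowest dose that inactivates a still-confluent layer. The cells get two hours at 37°C and five washes in warm PBS.

The purchase really hinges on the next step. Azide can wear off, and recovered cells could make me cancel a useful screen. I will therefore confirm inactivity and coverage after washing and at 24 hours, and watch worm motility for carryover.

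Every run needs live, azide-treated and coated cell-free wells, with the last staying nearly empty if the worms are undamaged. Serum must match, since complement C3 promotes binding. Fixed wells will be a side test of surface chemistry. I will pilot worm numbers so that live wells clear background and fixed wells remain countable with plenty unbound.

I will set an equivalence margin now and choose the number of independent runs, n, for the azide comparison. Each gives d = ln(azide count/live count), and the 90% interval is exp[mean(d) ± t × SD(d)/√n], on n − 1 degrees of freedom.

If it sits inside the margin, I will recommend the surface search, using unfixed cells. If binding clearly falls with cells and worms intact, the library has a rationale. Mere nonsignificance settles nothing, and a jump in fixed wells alone only tells me about the fixative.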